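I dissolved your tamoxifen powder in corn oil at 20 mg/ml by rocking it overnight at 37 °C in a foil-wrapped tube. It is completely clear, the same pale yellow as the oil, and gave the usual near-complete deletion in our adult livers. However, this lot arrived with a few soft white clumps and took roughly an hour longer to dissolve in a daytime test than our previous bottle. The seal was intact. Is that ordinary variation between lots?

Yes, that sounds like ordinary variation, and you can keep using the bottle. Fine powders often form soft clumps during shipping and storage, and clumps or slightly larger crystals dissolve more slowly in oil. A clear solution and your usual near-complete deletion show that it is doing its job, so there's no reason to change the dose.

Next time, let the bottle reach room temperature before opening to avoid condensation, break up the clumps with a clean spatula, and rock it overnight in foil as you did. Keep the remaining powder tightly closed, dry and dark at the temperature on the label.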